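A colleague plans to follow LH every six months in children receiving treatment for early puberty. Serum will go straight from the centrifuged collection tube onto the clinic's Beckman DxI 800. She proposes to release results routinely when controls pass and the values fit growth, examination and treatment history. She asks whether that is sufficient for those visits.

An immunoassay reading reflects everything in the sample that produces signal, including anything added during preparation. On the DxI 800 LH assay, this matters when serum is pretreated in Scantibodies heterophile blocking tubes. A substantial minority of children's sera with clinically conflicting results then read falsely high, sometimes by tenfold or more. Such work calls for treated and untreated aliquots on two differently designed platforms before a raised value is believed.

Her samples, however, pass directly from collection tube to analyser. The false rise requires a pretreatment they never receive, so sharing the instrument, hormone and age group does not expose them to it. The results she proposes to release will also agree with the clinical findings, leaving no discrepancy to investigate. Comparing blocking tubes with plain ones would test a step absent from her procedure.

She should run the usual controls, check sample identity and instrument flags, and interpret each value against the clinic's treatment targets. I would approve the plan as written and report these results normally.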